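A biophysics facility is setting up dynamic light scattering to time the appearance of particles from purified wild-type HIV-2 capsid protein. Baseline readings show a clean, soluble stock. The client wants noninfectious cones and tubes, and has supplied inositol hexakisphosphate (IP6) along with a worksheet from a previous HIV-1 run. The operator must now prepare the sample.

**What should the operator do first?** Choose 1 M potassium glutamate as the salt, adding protein last because particles appear within minutes. The anion is critical, and the NaCl used for HIV-1 is ineffective even at 3 M with IP6.

**Which pH delivers the requested shapes?** Buffer at pH 7.0. Acidity that produces HIV-1 cones steers HIV-2 predominantly into spheres.

**How should these choices be verified?** Published experience is inconsistent, so record chloride and glutamate samples side by side. Then use electron microscopy, since scattering cannot distinguish ordered shells from aggregates.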